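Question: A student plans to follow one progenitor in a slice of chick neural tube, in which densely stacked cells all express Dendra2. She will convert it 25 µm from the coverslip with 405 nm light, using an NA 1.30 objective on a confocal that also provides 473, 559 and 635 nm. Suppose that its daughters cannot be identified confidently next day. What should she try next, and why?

Model answer: The method addresses one point inside a uniformly responsive volume. A one-beam reaction also occurs in front of and behind that point, because those regions receive light too. Unrelated progenitors may therefore be red from the outset, and be mistaken for daughters.

She should look for them in side views immediately after conversion and, if they are present, try primed conversion. No beam-separating optics are required. She should scan a 4–5 µm circle within the cell at about 2 µs per pixel, with 2–4 µW of 473 nm and 500-fold stronger 635 nm light on together. The dual requirement probably causes the confinement, about 4–8 µm axially in gels. Scattering in a slice could worsen this, so she should follow only preparations whose initial z-stack shows one red cell.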